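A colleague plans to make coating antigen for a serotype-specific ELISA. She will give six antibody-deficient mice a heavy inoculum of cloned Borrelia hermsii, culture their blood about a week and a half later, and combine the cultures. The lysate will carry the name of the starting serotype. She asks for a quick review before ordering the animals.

Expect mixed cultures, since these bacteria switch their surface protein gene, vmp, without antibody. Variants could come from the inoculum, the infection or the outgrowth, and a late culture alone cannot distinguish these. In a few mice, type day-3 and late blood, along with the inoculum, before and after culture. Sequence the amplified expression locus and look for overlapping peaks, using a known mixture to establish sensitivity. If only late samples are mixed, try harvesting around day 3, yield allowing. Combine only cultures that individually meet the ELISA's purity requirement.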